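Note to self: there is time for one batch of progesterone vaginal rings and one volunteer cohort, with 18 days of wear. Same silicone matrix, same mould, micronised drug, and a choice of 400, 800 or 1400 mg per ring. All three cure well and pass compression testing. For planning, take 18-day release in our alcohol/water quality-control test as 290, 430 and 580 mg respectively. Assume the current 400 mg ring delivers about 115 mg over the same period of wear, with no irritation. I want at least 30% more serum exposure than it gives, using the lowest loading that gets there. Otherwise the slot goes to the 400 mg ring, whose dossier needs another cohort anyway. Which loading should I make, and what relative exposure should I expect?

The quality-control figures rise roughly with the square root of loading, as expected when diffusion through a growing depleted layer of silicone limits release. Taken directly, they promise 48% more from 800 mg and double from 1400 mg.

However, the 400 mg ring delivers only 115 mg in wear against 290 mg in the test. Alcohol/water removes progesterone readily, whereas a thin film of vaginal fluid dissolves very little. The gap suggests that transfer through fluid and tissue provides most of the resistance. All three rings contain undissolved drug, so extra loading does not raise the saturated concentration driving that step. Exhaustion cannot explain the gap, since most of the drug remains, and cure and strength do not separate the candidates.

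I can treat the two resistances as acting in series. Matrix time scales with the square of the amount released, so 115 mg accounts for about 2.8 of the 18 days. The other 15.2 days belong to external transfer, at about 7.6 mg per day. Keeping that external step and substituting the other matrices gives roughly 125 mg from the 800 mg ring and 130 mg from the 1400 mg ring. Even with no matrix resistance, delivery would reach only about 136 mg, short of the 150 mg needed.

Serum exposure should follow absorbed dose, since clearance is unlikely to saturate at these rates. The main uncertainty is whether alcohol speeds diffusion within the silicone, which would make me underestimate the benefit of loading. Matrix resistance in wear would have to be more than twice my estimate for even 1400 mg to qualify, and silicone swells little in aqueous alcohol.

I would make the 400 mg ring and use the cohort for its dossier, expecting unchanged exposure. My forecast is about 1.1 times current exposure for 800 mg and 1.1 to 1.15 times for 1400 mg. I would assay residual drug in the returned rings to confirm the 115 mg figure. I am fairly confident that neither higher loading reaches the target, though less sure of the exact ratios.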